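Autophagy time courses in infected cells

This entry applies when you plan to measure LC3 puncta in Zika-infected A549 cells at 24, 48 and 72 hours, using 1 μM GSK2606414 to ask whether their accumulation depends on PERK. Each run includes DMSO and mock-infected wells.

The usual single early PERK blot misses the drug's partial lowering of IRE1α phosphorylation in these cells at 48 and 72 hours.

1. Blot PERK, phospho-IRE1α and total IRE1α at every imaging time, because early selectivity does not last.
2. Read PERK's band shift to confirm the block.
3. Normalize phospho-IRE1α to total, then to time-matched DMSO mock, so drug and vehicle compare fairly.
4. Assign puncta changes to PERK only where it is blocked and IRE1α spared, as expected at 24 hours. Where both fall, report a treatment affecting both sensors.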